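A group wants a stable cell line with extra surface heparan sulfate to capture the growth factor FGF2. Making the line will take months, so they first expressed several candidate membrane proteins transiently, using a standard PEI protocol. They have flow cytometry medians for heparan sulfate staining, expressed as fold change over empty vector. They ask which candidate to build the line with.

Retest the candidates before choosing, using a reagent such as Lipofectamine after confirming that its empty-vector wells match untreated cells.

To see why, write staining as resting level times the fraction surviving delivery. Then:

Fold change = resting-level ratio × (candidate's surviving fraction / vector's surviving fraction).

PEI drives heparan sulfate uptake, so a candidate that resists uptake inflates the bracket despite equal dosing. An established line has no PEI to resist and loses that advantage. Harmless delivery makes the bracket one. Rank on that retest, choosing a candidate that also exceeds untreated cells.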